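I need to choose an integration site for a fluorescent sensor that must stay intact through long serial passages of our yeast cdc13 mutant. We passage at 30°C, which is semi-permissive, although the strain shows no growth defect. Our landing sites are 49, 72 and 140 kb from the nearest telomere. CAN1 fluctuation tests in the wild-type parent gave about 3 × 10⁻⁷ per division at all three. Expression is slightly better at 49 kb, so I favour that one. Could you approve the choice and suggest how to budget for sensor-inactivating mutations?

I would choose 140 kb. The three sites are equivalent in the parent, but they are unlikely to be equivalent in the mutant. A capping mutant can grow at full speed while a subset of its cells resects beyond 70 kb, leaving highly mutable single-stranded DNA. The survivors carry the resulting mutations into your next passage.

For a provisional budget, multiply the parental rate by four at 49 kb, by two at 72 kb and by one at 140 kb, since the effect fades by about 90 kb. That predicts CAN1 rates near 1.2 × 10⁻⁶, 6 × 10⁻⁷ and 3 × 10⁻⁷. Your sensor has its own target size, so carry over the ratios only. If inactivation is neutral and rare, the broken fraction is approximately the rate times the number of generations. At 49 kb you would hit any given tolerance in about a quarter of the time.

Those multipliers have a narrow basis, one allele on one arm, so verify them before committing:

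1. Image Ddc1 foci at 30°C to detect uncapping.
2. Put CAN1 at each landing site in the mutant, with the native gene deleted.
3. Hold strains at 23°C, expand at least twelve cultures each at 30°C alongside the parents, and select at 23°C. Add cultures for the 72 kb comparison.
4. Calculate each rate μ from μ = f/ln(Nμ), using resistant frequency f and final population N. Compare medians with 95% confidence intervals.
5. If a site is distal to every essential gene, link ADE2 and plate on low adenine. White resistant colonies mark mutation and red ones mark arm loss. Either would cost you the sensor.
6. Verify the cause of any excess. It should vanish on deleting REV3, and about 45 J/m² of UV should produce linked-reporter double mutants specifically in the cdc13 background, at pyrimidines of the unresected strand.

If you must use a nearer site, check the cassette and surrounding arm for inverted repeats, which can fold back and rearrange when exposed.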